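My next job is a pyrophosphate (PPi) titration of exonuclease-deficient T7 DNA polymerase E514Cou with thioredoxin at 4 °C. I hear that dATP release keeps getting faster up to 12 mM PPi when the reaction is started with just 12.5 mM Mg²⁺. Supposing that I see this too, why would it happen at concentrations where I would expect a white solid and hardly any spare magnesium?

The rates do follow one hyperbola here, past the solubility limit of about 5 mM. Most likely, fresh Mg-PPi stays dissolved longer than this seconds-long reaction, but that explanation is unproven. Whether scarce free Mg²⁺ helps flatten the curve is unsettled too. I'll withhold magnesium until the start and compare 12 mM PPi at normal Mg²⁺ and 5–10 mM more, with ionic strength matched. All samples will precede clouding in enzyme-free copies. A difference means retitrating at constant free Mg²⁺, while agreement means I keep my rates unscaled.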